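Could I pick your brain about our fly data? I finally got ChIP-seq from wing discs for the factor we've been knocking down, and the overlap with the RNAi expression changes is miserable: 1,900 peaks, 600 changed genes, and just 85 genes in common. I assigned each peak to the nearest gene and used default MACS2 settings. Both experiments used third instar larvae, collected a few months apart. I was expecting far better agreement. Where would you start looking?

I'd suspect indirect effects from days of RNAi first. Modest overlap is normal, but yours is around chance, so check in this order.

1. Test up and down genes separately against all disc-expressed genes. If neither is enriched, try 24 to 48 hours of knockdown using Gal80ts, sorting cells if your driver covers little of the disc.
2. Check the strongest 500 peaks for your motif and known targets. Their absence suggests open-promoter artefacts, which knockdown ChIP would expose. Rerun MACS2 with input and -g dm, since the default is human.
3. Reassign peaks to all expressed genes within 10 kb, including host genes, since fly enhancers often skip neighbours.
4. Compare ecdysone-responsive genes across samples. Staging matters more than collection month, so restage if they differ.

ChIP can also miss occupied sites, though that alone wouldn't explain chance overlap. Keep changed genes with a promoter motif but no peak as unconfirmed candidates.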